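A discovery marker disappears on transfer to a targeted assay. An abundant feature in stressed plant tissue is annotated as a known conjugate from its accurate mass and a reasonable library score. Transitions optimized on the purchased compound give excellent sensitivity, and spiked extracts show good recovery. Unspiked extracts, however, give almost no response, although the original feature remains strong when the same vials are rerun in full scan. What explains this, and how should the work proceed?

The feature is most likely an isomer of the purchased compound. Accurate mass supports only a formula, and related conjugates often share enough fragments to score well. Good spike recovery shows that the assay measures the standard, while the full scan rerun argues against degradation.

The quickest test is to run the extract, standard and a mixture on the discovery method, spiking to roughly double the feature and collecting MS/MS at matched collision energies.

- If there are two peaks or different fragments, an isomer is likely. A different attachment site, sugar or core can move it outside the scheduled window or weaken the chosen transitions. For an aromatic amide, compare the acyl ions and subtract each from the precursor to get the amine's mass. An oxygen on the other side of the amide bond leaves the precursor unchanged but shifts the acyl ion by 15.995, so a transition set for coumaroyl (m/z 147.044) would miss a cinnamoyl isomer (131.049). Remove the scheduling and build transitions from the endogenous spectrum.
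- If the feature exactly coelutes with a heavier related ion, it may be an in-source fragment, for example of a malonylated or further glycosylated conjugate. Soften the source and see whether it falls relative to that ion, then target the intact parent. Check adduct, isotope and charge assignments at the same time.
- If retention and spectra both match, try a second column chemistry, since isomers can coelute. A true match should respond like the spike, so also compare the dilution and injection conditions used for each run.

Meanwhile, report the marker as an unknown or a putative class member. Its association with stress can still hold, but pathway conclusions based on the name should wait.

To get a working assay, optimize two or three transitions by repeated injection of pooled stressed extract. Keep the standard's transition during development to tell the two apart. Confirm linearity with a dilution series, and check that the response tracks the discovery feature across samples. Report relative areas against an internal standard, since the purchased compound cannot give reliable concentrations for something else. If transfer still fails, quantify on the high resolution instrument.

For identification, use the fragments and selective hydrolysis to shortlist candidates before buying more standards. If none matches, the feature's abundance makes isolation for NMR realistic.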